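How much can a detergent really remove? When assemblies of the protein p53 are mildly fixed and separated on a detergent gel, their bound DNA ought to fall away, since the fixative barely reacts with it. Some stays, whether bonded or trapped, and reveals which assemblies bind DNA.

The exon junction complex, a group of proteins deposited during RNA splicing, needs no fixative at all. It locks around RNA and withstands the detergent Empigen, which dislodges weaker associations. In each case, judging by the treatment's reputation would rule out a workable measurement.

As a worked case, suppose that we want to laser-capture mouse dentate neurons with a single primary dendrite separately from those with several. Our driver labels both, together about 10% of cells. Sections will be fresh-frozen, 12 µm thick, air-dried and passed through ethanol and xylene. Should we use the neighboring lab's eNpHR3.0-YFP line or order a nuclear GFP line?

Again a severe treatment precedes detection, and a secured signal may withstand it. The solvents stand in for detergent, and membrane-bound YFP for the retained nucleic acid, though the chemistry differs. Choosing nuclei out of caution would make our two populations indistinguishable.

Borrow eNpHR3.0-YFP. This multipass transmembrane fusion is known to keep somata and dendrites visible under these conditions, in which soluble reporters vanish. Had somata been enough, we could first have piloted soluble tdTomato, embedded fresh and kept frozen until rapid dehydration. Since we need shape, we should test the fusion through the whole unfixed procedure, sort cells at 40×, and capture promptly, before bleaching.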